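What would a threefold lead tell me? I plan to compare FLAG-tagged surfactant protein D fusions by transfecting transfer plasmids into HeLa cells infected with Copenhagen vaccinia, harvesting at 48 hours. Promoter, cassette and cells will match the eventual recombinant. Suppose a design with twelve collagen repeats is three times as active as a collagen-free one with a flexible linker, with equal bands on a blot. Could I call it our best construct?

Best answer: You would be measuring one expression route and making a claim about another. Output depends on both the quality and the number of molecules, and changing the route can change that number unequally between candidates.

Your equal bands would show that the collagen design is more active per unit protein. They wouldn't tell you how much gets made from the viral genome, so you could overrate it and discard the better producer.

In this system, twelve-repeat winners can be expressed so poorly as recombinants that the collagen-free linker design clearly beats them, despite identical cassettes and cells. Nobody knows why, and it is established for only one fusion partner. Build both viruses, infect in parallel at the same multiplicity, and harvest together. Your best construct is the one whose supernatant reproducibly tolerates more dilution while giving a fixed, unsaturated signal.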